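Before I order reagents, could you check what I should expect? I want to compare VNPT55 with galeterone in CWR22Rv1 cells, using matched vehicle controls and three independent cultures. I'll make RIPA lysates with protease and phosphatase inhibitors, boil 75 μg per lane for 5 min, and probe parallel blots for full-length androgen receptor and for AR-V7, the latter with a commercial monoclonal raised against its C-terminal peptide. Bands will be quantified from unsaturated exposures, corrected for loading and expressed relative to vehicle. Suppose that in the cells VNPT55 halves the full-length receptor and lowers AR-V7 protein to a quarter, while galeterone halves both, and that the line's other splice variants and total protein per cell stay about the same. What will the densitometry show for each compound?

The first thing I consider is whether the AR-V7 band really represents AR-V7. CWR22Rv1 cells make several truncated receptors of similar size, which an N-terminal antibody would detect together. Because the other variants stay constant here, any signal from them would make the loss look smaller. However, AR-V7's C-terminal peptide is encoded by cryptic exon 3 and is absent from the full-length receptor and from variants ending in other exons. A monoclonal against that peptide should largely ignore them.

How much cross-reaction would change the comparison? If a tenth of the vehicle band came from unchanged proteins, VNPT55 would read about 0.33 and galeterone 0.55, which still separates them clearly. It would take a third of the band to lift VNPT55 to 0.5, and galeterone would then read about 0.67. AR-V7 is abundant in this line, so I think that much background is unlikely. The full-length receptor runs at roughly 110 kDa, well clear of the variants near 75 to 80 kDa.

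I also wonder about loading 75 μg, since an abundant housekeeping protein can respond nonlinearly even when the exposure is unsaturated. But the lanes carry equal protein and total protein per cell is unchanged, so the correction should be small and the ratios should reflect amounts per cell. A total-protein stain would handle that correction well.

I expect the densitometry to track the true changes. Relative to vehicle, VNPT55 should give about 0.5 for full-length receptor and 0.25 for AR-V7, while galeterone should give about 0.5 for both. The compounds will look alike on the full-length blot, and VNPT55 will leave about half as much AR-V7 as galeterone does. I would order the reagents as planned.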